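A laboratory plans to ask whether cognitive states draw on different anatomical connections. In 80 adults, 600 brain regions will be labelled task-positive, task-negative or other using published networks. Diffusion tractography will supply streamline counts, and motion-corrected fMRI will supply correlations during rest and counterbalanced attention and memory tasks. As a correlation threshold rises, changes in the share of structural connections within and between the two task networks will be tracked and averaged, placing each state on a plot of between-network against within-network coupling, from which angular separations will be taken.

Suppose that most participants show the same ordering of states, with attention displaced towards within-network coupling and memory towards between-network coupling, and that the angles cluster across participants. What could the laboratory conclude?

Thresholding, averaging and conversion to angles could conceivably impose order, but every state passes through the same operations with the same anatomy and labels. With meaningless labels, within-network and between-network connections would be interchangeable samples of one pool. A global difference in correlation strength would affect both similarly, giving no reason for attention to move one way and memory another across participants. Processing alone is therefore an unlikely explanation, and shuffling labels would quantify its contribution.

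Distance is a related concern, since within-network connections may be shorter and survive higher thresholds. To explain the result, general correlation strength would have to shift substantially and consistently in opposite directions for the two tasks. Nothing given suggests this, and a spatially constrained shuffle would cover it.

The laboratory could conclude that cognitive states differ reproducibly in which anatomical connections join strongly correlated regions, with attention favouring connections within the task networks and memory favouring those between them. This describes changing functional coupling over fixed anatomy. It does not establish that signals travel along those particular tracts, since shared task input and indirect routes also produce correlations.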